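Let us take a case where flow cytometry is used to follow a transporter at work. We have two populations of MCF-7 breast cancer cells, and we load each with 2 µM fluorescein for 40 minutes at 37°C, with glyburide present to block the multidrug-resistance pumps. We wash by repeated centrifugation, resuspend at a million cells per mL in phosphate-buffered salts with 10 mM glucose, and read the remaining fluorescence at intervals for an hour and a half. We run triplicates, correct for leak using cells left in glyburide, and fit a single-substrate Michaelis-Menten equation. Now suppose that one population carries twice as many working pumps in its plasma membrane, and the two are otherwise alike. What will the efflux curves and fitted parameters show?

Pump-mediated efflux follows Vmax × C/(Km + C), where C is the intracellular dye concentration. Doubling the number of identical pumps doubles Vmax without changing Km, and loading under glyburide should give both populations similar starting fluorescence.

A misleading result despite good triplicates and leak controls could arise if the cells ran short of ATP, since already inhibited cells would not reveal it. However, 10 mM glucose is ample for this density over 90 minutes. Efflux during washing could also go unseen, but it would mainly lower the starting point of the faster population, leaving the relationship between rate and concentration intact unless most of the dye escaped.

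The fit itself deserves more attention. If intracellular dye stays well below Km, both curves will be exponential, and only Vmax/Km will be well determined. That is possible with micromolar loading and would show as wide, correlated parameter intervals, but the twofold difference would survive.

The population with twice the pumps should therefore lose fluorescence about twice as fast at any given dye level after leak correction, taking about half as long to fall between the same two levels. Its Vmax should be about double and its Km unchanged. If saturation is too slight to separate them, the result should be reported as a doubled Vmax/Km.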